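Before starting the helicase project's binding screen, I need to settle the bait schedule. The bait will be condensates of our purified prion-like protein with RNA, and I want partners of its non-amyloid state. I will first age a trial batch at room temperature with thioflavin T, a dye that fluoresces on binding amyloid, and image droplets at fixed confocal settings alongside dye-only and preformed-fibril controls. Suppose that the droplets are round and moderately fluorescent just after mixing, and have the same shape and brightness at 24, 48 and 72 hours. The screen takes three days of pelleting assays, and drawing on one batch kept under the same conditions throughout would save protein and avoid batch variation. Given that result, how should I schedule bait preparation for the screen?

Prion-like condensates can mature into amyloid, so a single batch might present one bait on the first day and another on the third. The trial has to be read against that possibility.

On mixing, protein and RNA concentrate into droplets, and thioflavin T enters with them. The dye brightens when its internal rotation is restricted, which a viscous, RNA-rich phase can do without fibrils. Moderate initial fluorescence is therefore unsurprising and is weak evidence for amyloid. But if the dye already glows without fibrils, would their arrival make a droplet any brighter? It need not. Dye moving from RNA or a viscous interior onto fibrils exchanges one restrained setting for another, and fibrils growing outside the droplets would not count towards droplet brightness at all. The controls show that free dye is dim and finished fibrils are bright, but neither shows that conversion is visible against this background.

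Shape is no better a guide, because a sphere can harden and stay round. Pelleting would give no warning either, since droplets and fibrils both sediment. The images therefore fit both stable bait and bait that accumulates amyloid within the first day. They do not show that conversion occurs, but the risk is real for a prion-like protein, and later assays could recover partners of the wrong state.

Most of the desired consistency can come from shared stocks. Freeze single-use aliquots of one protein preparation and one RNA stock, assemble fresh condensates for every session, and use them at the same short interval after mixing. Beforehand, follow whole-sample thioflavin T fluorescence from mixing, subtracting an RNA and dye blank, to confirm that an assay finishes before any sustained rise. Also check by negative-stain electron microscopy that bait aged for one assay's duration lacks fibrils.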